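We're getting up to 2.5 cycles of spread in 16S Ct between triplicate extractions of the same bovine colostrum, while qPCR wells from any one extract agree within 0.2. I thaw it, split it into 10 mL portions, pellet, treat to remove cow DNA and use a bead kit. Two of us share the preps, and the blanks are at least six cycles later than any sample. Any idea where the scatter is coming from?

My best bet is uneven recovery at the pelleting step. Colostrum is viscous and rich in fat and protein, so each tube loses a different share of bacteria to the cream and carries a different amount of curd into the kit. Uneven splitting comes next, then operator differences or inhibition. Your wells and blanks largely clear qPCR pipetting and contamination.

Warm the thawed sample briefly to 37°C and invert it before taking each portion. Dilute each with two or three volumes of PBS, add EDTA at pH 8 to about 50 mM final to disperse casein, and mix for 10 minutes. Spin at around 10,000 g for 15 minutes, then wash twice in PBS, since leftover EDTA inhibits DNase. Agree on exactly how you both remove the cream and how much liquid you leave. You should both add the EDTA before the first spin, since clearing an already clotted pellet can give later Cts in raw milk, and possibly in colostrum too.

Before prepping more, sort your Cts by operator and rerun the earliest and latest extracts at 1:10. If the gap closes, it's inhibition, so add a bead wash. Otherwise, each run triplicates by the old and new methods from one well-mixed pool, aiming for a spread near half a cycle.

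If scatter persists, try 1 to 2 mL with and without host removal, which can also strip DNA from bacteria damaged by freezing.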